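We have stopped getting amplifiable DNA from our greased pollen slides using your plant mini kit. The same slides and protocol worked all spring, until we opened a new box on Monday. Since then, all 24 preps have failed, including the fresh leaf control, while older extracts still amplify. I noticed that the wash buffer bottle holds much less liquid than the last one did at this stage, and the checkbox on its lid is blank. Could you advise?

It sounds very much as though ethanol hasn't been added to the new wash buffer. It ships as a concentrate, which would explain both the low volume and the blank checkbox. Without ethanol, the DNA washes off the column before you elute.

1. Check that nobody has added any, then add 96 to 100% ethanol, avoiding denatured alcohol. The volume on the label is for a full bottle, so after 24 preps you need to measure what remains and scale down. For example, if 60% of the concentrate is left, add 60% of the stated ethanol. If its history is uncertain, prepare a fresh bottle.

2. Mix, tick and date the lid. Check whether any other buffer in the box also needs ethanol.

3. Extract one fresh leaf and a blank, and amplify them beside an older extract before using more slides.

If the leaf still fails, send us the lot number so that we can investigate, and try buffers or columns from another box if you have one.

The 24 failed eluates are unlikely to hold useful DNA, but any saved lysate or unused slide portions can be processed once the leaf works. You will also run short of wash buffer before you finish the columns, so order a spare bottle now.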